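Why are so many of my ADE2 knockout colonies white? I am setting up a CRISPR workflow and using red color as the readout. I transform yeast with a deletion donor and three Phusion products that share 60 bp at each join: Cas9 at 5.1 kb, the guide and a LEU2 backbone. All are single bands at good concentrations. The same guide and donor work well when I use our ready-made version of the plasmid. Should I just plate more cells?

More plating will leave the proportion unchanged. Since the ready-made plasmid works, look at assembly. Your Cas9 product may be missing terminal homology, a loss too small to shift its band. The backbone can close without it, producing white colonies that survive selection.

Buy 20-mers corresponding to the first and last bases of each intended product, tails included. Use them on dilutions of your purified fragments, with your ready-made plasmid as the positive control and water as the negative. Leave the tailed oligos out, because they would recreate the ends you are trying to inspect.

A fragment that stays blank while the plasmid amplifies should be made afresh from its source template with a different polymerase. I would try PrimeSTAR GXL, since usable overlaps are worth a little fidelity. Repeat the check, remembering that even a partly intact preparation can pass. A blank positive control makes the test uninterpretable.

Then retransform with roughly 50 fmol per plasmid piece and 500–1000 ng of donor. This remedy is not widely validated, so compare red colonies as a share of the total, and check plasmid junctions in the remaining whites.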